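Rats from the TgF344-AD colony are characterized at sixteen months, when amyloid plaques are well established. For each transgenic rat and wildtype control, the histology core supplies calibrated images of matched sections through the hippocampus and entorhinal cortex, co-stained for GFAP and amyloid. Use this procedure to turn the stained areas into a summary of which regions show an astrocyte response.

1. Trace the entorhinal cortex, the hippocampus and its subregions separately, because an increase in one can cancel a decrease in another.
2. Make GFAP masks with one shared threshold, so that the rats are comparable.
3. Choose a minimum object size on pilot images and fix it before comparing groups. Start at 1400 µm², but confirm that it rejects most isolated rat astrocytes, since this value comes from mice.
4. Filter copies of the masks by that size. This step matters most, because dense staining at plaques can be offset by weaker staining between them, putting overall coverage below control levels. Omit watershed and hole filling, which fragment or enlarge clusters.
5. Report two figures for every rat and region, as one may rise while the other falls. Total coverage is 100 × Σ original mask area / Σ traced area. Clustered coverage is 100 × Σ filtered mask area / Σ traced area.
6. View the retained objects over the amyloid channel, because touching normal astrocytes can also pass.
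7. Repeat with neighboring settings to check your conclusion. The mouse evidence is mixed, and rats may behave differently.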